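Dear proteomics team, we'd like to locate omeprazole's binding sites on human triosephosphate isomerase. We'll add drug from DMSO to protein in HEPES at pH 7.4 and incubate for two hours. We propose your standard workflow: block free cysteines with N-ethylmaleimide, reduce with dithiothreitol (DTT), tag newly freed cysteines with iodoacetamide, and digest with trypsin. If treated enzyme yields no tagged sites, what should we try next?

This workflow sees a modification only by removing it, and the removal chemistry presumes an activation step that your incubation lacks. A compound reacting by another pathway can leave a group that stays put, making an occupied site invisible.

Here, tagging requires DTT to release the drug, as it does from the disulfides formed after acid activation. Any cysteine that kept its drug would take neither label. You would undercount sites and, since omeprazole leaves the human enzyme active, might decide that nothing had bound.

We have grounds to suspect this, though it needs testing on the human protein. On the Giardia enzyme, omeprazole applied at neutral pH forms adducts that survive reduction, so that DTT prevents further inactivation while restoring neither activity nor free thiols. The link is probably a thioether at benzimidazole carbon 2, often with loss of the pyridine portion.

We would therefore look for the attached group directly. Give treated and solvent-only protein 5 mM DTT for 15 minutes, centrifuge, desalt, and send us both. We'll search tandem spectra for benzimidazole-only and two-ring adducts. Simple methoxybenzimidazolyl substitution predicts +146.05 Da, but the structure is uncertain and about +148.06 Da has also been assigned, so we'll allow for each. Please include another aliquot reduced under denaturing conditions, which should lose the drug if it is held only by a buried disulfide.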